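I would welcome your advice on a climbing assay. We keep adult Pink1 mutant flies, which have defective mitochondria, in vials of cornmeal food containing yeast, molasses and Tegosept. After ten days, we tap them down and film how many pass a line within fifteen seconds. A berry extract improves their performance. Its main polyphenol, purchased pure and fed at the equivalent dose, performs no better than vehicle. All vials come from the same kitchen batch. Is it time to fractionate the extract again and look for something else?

First retest the polyphenol on food with and without Tegosept. This preservative, also called nipagin or methylparaben, can harm mitochondria. A pure preparation may carry a small toxic burden of its own, and the two together could cancel a real improvement in your mutants. Sharing a kitchen batch does not protect you, because the preservative may affect one treatment more than another. The extract's success cannot exclude this either.

1. List the additives in everything the flies eat or touch, including rearing food and holding vials. Flag any others that stress mitochondria.

2. Cook fresh food and split it, adding Tegosept to one half and the same volume of its solvent to the other.

3. Divide each half among vehicle, polyphenol and extract. Leave doses, delivery and feeding time unchanged.

4. Put mutants and healthy controls on all six diets. Poorer climbing or survival in healthy flies fed the polyphenol would suggest adverse effects that could offset rescue.

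5. Begin with at least five independent vials per condition, and use their variation to decide whether you need more. Change food on a common schedule, and record deaths and microbial growth.

6. Score the fraction passing the line for each vial. Within each food and genotype, calculate benefit as the polyphenol mean minus the vehicle mean. Masking equals benefit without Tegosept minus benefit with it. Estimate its confidence interval using vials as replicates.

If the polyphenol beats vehicle on Tegosept-free food, report that it is sufficient under those conditions. Compare it with the extract before crediting it with the entire effect. If removal helps all groups equally, Tegosept is harmful but does not explain your discrepancy. If the polyphenol still fails, turn to purity, dose, uptake and combinations.

Support for this masking is limited to survival in one fly mutant, and combined mitochondrial stress remains an untested explanation. Your vials will tell you whether it extends to climbing.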